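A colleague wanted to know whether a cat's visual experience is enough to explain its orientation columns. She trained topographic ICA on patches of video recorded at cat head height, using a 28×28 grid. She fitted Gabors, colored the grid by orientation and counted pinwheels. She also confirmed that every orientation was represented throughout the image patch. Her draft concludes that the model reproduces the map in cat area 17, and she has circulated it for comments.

The conclusion needs a map drawn in visual space. Cat area 17 is smoothly retinotopic, whereas topographic ICA is retinotopic only locally. Separate grid domains can lie over one image location with conflicting orientations. The coverage check cannot reveal this, because scrambled maps cover very well.

She should retain fits with mean absolute error within 12.5% of the filter's range, then plot each unit at its Gabor center, cyclically colored and unsmoothed. A salt-and-pepper pattern is likely, although the evidence for that expectation is narrow and her footage needs its own test.

For that test, she should form 4, 5 and then 6 equal orientation classes. Each class's M centers go into B ≈ M equal bins, giving D = Σ p log(pB) over the nonzero bin fractions p. If D is typical of 10,000 uniform samples of M points, or lower, it counts against her claim. Higher values persuade only if they also exceed those from shuffling orientations among fixed centers. Synthetic domains with realistic scatter will show whether she has enough units. Until then, the pinwheel count should wait.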